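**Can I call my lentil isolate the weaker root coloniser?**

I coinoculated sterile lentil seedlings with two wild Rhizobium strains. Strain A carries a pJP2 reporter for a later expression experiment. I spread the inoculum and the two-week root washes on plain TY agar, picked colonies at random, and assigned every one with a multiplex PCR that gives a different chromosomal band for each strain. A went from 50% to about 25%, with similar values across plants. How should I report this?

Yes, report that A, as you constructed it, colonised less well in this assay.

The mention of pJP2 made me check how you counted. Some wild rhizobia drop that vector without antibiotic, despite its par genes. When a strain is recognised by plasmid-encoded resistance or staining, its plasmid-free cells vanish from its tally and can be mistaken for the rival. However, you used plain agar and identified colonies by their chromosomes. A cell of A is scored as A with or without the reporter, so your shares need no adjustment.

Use the ordinary competitive index, which is the final ratio of A to its rival divided by the inoculum ratio. Your rounded figures give (25/75)/(50/50), or about 0.33. Work this out for each plant, average the logarithms, and back-transform the mean and its confidence limits. Treat plants as the replicates, and see whether the interval excludes one.

Describe the strain as the reporter-carrying derivative, since that is what you tested, and keep the claim to root colonisation, since nodulation can differ.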